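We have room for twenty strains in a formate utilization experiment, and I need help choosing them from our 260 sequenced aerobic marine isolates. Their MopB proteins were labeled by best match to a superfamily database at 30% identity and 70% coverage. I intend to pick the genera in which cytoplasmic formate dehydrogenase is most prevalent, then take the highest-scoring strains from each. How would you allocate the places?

Your genus ranking could partly reflect complex I, which is common in aerobes. Its NuoG/Nqo3 subunit resembles formate dehydrogenase but has no molybdenum or tungsten cofactor. It can receive the enzyme's label even from a database containing NuoG, and choosing high scores will not reliably avoid it.

Rebuild the shortlist first. Recover complete genes through a nucleotide search, translating selenocysteine codons correctly. Align all the candidates with known formate dehydrogenases and NuoG proteins, then use an enzyme structure to distinguish the metal ligand from the iron-sulfur cysteines. A strain qualifies only if a candidate has cysteine or selenocysteine at that site. Drop well-aligned sequences without it, and hold partial or ambiguous ones as unresolved. Confirm your decisions with a tree and gene context, where adjacent nuo genes indicate NuoG.

For each genus, divide qualifying strains by strains searched. Rank the genera with and without unresolved cases, and fill your twenty places with qualifying strains from those that stay near the top. Your experiment must still establish whether they consume formate, which the residue cannot tell you.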